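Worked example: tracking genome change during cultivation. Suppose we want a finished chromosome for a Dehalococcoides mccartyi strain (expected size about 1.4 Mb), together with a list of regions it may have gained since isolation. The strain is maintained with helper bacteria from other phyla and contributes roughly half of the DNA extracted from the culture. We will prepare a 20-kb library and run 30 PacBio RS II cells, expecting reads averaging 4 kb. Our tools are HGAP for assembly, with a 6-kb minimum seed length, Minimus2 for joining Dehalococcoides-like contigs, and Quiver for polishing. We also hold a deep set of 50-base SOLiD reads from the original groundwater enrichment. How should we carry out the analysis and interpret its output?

Half the DNA comes from helpers, so could their sequence be stitched into the chromosome and masquerade as an acquisition? A false join would need a shared, nearly identical stretch too long for the seed reads to span, or a chimeric read that survived correction. Bacteria from other phyla rarely share such stretches, and one-off chimeras lack support during HGAP preassembly. At roughly 100 to 200 Mb per cell, we also expect about 1,000- to 2,000-fold Dehalococcoides coverage, so many long reads will cross each real junction. Mixed DNA is therefore very unlikely to create false insertions here.

Run HGAP with the 6-kb seed minimum, subsampling if the depth is unwieldy. Select Dehalococcoides contigs by similarity, composition and coverage, and join them with Minimus2. Trim the terminal overlap, circularise, and polish with Quiver until changes cease. We should obtain one chromosome of about 1.4 Mb, with even coverage and reads spanning every join.

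Next, map the SOLiD reads to it, retaining multiply mapping reads so that repeats do not appear as gaps. List extended regions with essentially no coverage between well-covered flanks, and annotate them for integrases, direct repeats, adjacent tRNA genes and reductive dehalogenases.

These regions are our candidate gains. They are present in the cultivated strain but undetected in the original enrichment, meaning that they were either acquired later or carried by an initially rare lineage that cultivation selected.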